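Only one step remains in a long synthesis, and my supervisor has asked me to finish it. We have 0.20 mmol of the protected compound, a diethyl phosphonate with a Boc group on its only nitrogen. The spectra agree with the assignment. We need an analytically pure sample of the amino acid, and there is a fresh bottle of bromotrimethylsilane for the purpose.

With so little material, I most want to avoid an impurity that extraction will not remove. The N-ethyl amine is just such an impurity. It can arise when ethyl bromide from ester cleavage meets the newly exposed nitrogen, and neither room temperature nor the absence of base reliably stops it. There may simply be too little acid to tie up the amine.

So I will deprotect in the presence of 3-mercaptopropyl silica and triethylamine, diverting the ethyl bromide onto a solid. For the full batch, that means silica carrying 0.80 mmol of thiol and 0.80 mmol of base in dry acetonitrile under nitrogen, then 1.6 mmol of bromotrimethylsilane added slowly at 0 °C. I will let it warm, wait for complete cleavage by LC-MS, filter and concentrate. Aqueous methanol will hydrolyze the silyl esters and wash stranded product off the silica.

These conditions have little precedent, so I will risk a tenth first. I must desalt before looking for N-ethyl protons around 3.2 ppm, or triethylammonium could mislead me.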